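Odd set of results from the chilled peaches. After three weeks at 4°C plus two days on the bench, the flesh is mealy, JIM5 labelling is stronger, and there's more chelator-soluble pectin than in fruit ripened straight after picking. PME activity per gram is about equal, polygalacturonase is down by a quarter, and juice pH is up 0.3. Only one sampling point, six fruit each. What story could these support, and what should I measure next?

The best fit is classic chilling-induced mealiness, in which PME keeps removing methyl groups in the cold while polygalacturonase (PG) fails to recover enough to cut the product. Long, low-ester pectin then binds calcium and traps juice as a gel, which fits both JIM5 and the chelator fraction. Equal PME activity is no contradiction, since an endpoint assay misses three weeks of cumulative action.

Two other stories are possible. The chilled fruit may simply be at a different ripening stage, or altered wall pH and ions may favour PME action and calcium gelling without extra enzyme. Juice pH is weak evidence for the latter, because it mostly reflects vacuolar acids, which decline in storage. With six fruit, the PG drop also needs a confidence interval before you lean on it.

I'd measure these, in order:

1. Check pectin size in your water- and chelator-soluble fractions by size exclusion, or by viscosity at equal uronic acid concentration. Larger polymers in mealy fruit would support inadequate cleavage, while unchanged sizes would weaken that story.
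2. Measure degree of methylesterification as methanol released by saponification per uronic acid. It should be lower. JIM5 binds a range of partly esterified pectins, so add LM19 and LM20, or 2F4 for calcium-linked chains.
3. Run a time course at harvest and after one, two and three weeks of cold, sampling on removal and after two and four days warm. Use about ten fruit per point and follow PME, PG, esterification, firmness, ethylene and expressible juice. Comparing with unchilled fruit at equal firmness separates injury from delayed ripening.
4. Assay endo-PG by viscosity loss, because reducing-sugar assays also count exo-PG and can understate the relevant drop.
5. Pursue wall calcium and apoplastic pH if pectin size and esterification don't explain the texture. If they differ, assay the same desalted PME extract under each group's conditions, since a common assay buffer would hide any direct effect on the enzyme.

Take juice and wall measurements from the same fruit. Mealiness varies considerably between peaches, so fruit-by-fruit relationships may tell you more than group means.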